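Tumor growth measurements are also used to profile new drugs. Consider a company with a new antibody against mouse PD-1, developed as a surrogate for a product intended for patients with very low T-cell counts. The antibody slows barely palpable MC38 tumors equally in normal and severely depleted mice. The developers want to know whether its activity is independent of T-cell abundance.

An easy target cannot settle this question, because a few functional T cells may control it. Compare antibody with isotype in both hosts at several starting volumes, including 100–200 mm³, where laboratories obtain conflicting responses. Retain monotherapy if it distinguishes the hosts. Where advanced tumors resist even in normal animals, precede antibody with local irradiation and cisplatin in all arms. This probably makes T-cell expansion limiting, so normal mice can benefit while severely depleted mice do not. The approach rests on little evidence and needs its own pilot with the new antibody.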